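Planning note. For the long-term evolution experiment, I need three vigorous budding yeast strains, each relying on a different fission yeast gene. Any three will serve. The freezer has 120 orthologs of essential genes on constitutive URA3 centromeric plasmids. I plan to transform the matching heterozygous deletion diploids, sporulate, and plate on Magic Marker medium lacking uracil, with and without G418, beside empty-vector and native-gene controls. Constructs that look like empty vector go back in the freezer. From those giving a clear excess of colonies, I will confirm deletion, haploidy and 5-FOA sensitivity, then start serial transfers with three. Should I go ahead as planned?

Your screen needs to find only three working replacements among 120. It will miss some, because constitutive expression can be toxic, fission yeast introns may splice poorly if present, and some diploids sporulate badly. Those losses would matter in a survey of replaceability, but you need a success rate of just 2.5%. My recollection is that a substantial fraction of conserved essential genes complement between these yeasts, and even one in ten would leave you a dozen candidates. There is little reason to troubleshoot the negatives.

A false positive would cost more, since you could spend months evolving a strain that never needed its foreign gene. The most plausible route is a diploid or disomic spore that gets through selection carrying both the G418-resistant deletion and an intact native allele. However, such escapes should also appear with empty vector, and any that you picked could lose the plasmid and grow on 5-FOA. Your deletion, haploidy and 5-FOA checks together address this.

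Dependence should also persist during transfers. Cells that lose the plasmid lose an essential function, and a true deletion haploid has no native copy from which to restore it. Plasmid copy number or expression may change, but the strain would still rely on the fission yeast gene. Finally, rescue could be too weak to give a vigorous founder, but colony size beside your native-gene controls will expose poor growers as you choose among the hits.

None of these risks calls for another step. Go ahead as planned, and start the transfers with three confirmed strains that grow well.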